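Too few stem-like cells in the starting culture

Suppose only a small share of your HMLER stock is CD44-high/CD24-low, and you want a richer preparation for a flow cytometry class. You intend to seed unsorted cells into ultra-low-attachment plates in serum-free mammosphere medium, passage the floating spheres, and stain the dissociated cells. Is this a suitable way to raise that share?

Yes. This medium causes trouble when sorted fractions are expanded attached for comparison: epithelial cells appear among the stem-like cells, and the non-stem culture dies. That job starts with complete medium containing 10% serum and a check in your own cells, since labs' results vary.

Your cells will be unsorted and floating. Under those conditions, non-stem cells survive poorly and only stem-like cells divide, which produces the enrichment you want. Go ahead with mammosphere medium, and measure the gain by staining the spheres alongside the parental stock.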